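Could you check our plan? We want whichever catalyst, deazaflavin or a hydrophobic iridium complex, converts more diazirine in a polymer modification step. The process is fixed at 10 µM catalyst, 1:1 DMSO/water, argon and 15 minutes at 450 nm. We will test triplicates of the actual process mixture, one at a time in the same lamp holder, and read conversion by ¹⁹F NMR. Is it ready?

Most people would ask about uneven illumination, but using one holder takes care of that. A subtler issue is that judging different candidates under one condition can conceal what either could do elsewhere. Indeed, irradiated deazaflavin oxidises DMSO to dimethyl sulfone and is lost more quickly, so anyone choosing for aqueous work should test it in buffer with only stock carryover.

That misleads only when the test medium differs from the medium of use. Yours are identical. Deazaflavin may well decompose in these vials, but it would do so in your process too, and that loss belongs in the score. Run the triplicates as written and choose the catalyst with the higher conversion.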